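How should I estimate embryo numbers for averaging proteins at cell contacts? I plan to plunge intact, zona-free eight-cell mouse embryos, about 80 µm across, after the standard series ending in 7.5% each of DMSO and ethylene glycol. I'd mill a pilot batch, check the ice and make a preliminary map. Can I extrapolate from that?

A forecast based on a stock recipe can be inflated if the recipe supplies more protection than the sample requires. Cryoprotectant reduces contrast, and good ice won't expose an overdose. This matters for isolated blastomeres, where 2.33% of each suffices, although 1.75% doesn't, and 7.5% is about threefold too much.

That saving depends on taking the embryo apart. Yours stay whole, and 7.5% is the established dose at their size, so your pilot is a sound basis.

Freeze as planned. Reconstruct from subsets of N particles, measure each resolution d, and plot 1/d² against ln N. Extend the line to your target and divide the required particles by your yield per embryo.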